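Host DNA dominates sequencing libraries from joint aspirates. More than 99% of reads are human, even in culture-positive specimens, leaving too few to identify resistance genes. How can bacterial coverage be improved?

Deplete host DNA before extraction, ideally from fresh aspirate, since freezing damages bacteria.

1. Thin about 1 ml with hyaluronidase, then pellet at 10,000 g for 10 minutes. Retain and disperse clots, which trap bacteria.
2. Lyse human cells with saponin (try 1% for 10 minutes) and digest with a salt-tolerant nuclease. MolYsis is a commercial alternative.
3. Wash, inactivate the nuclease, and extract with bead beating.
4. Compare human and bacterial qPCR before and after, including a spiked control and a blank, because depletion also loses DNA from fragile or antibiotic-damaged bacteria.

If coverage remains poor, or you only have extracted DNA, use hybrid capture for known resistance genes. For culture-positive specimens, sequencing the isolate or positive broth is simplest.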